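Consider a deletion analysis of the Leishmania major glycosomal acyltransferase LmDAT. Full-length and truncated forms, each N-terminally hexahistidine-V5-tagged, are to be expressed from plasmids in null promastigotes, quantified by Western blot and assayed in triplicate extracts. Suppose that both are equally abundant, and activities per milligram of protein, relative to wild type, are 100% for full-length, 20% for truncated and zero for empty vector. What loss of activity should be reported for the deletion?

The empty vector gives no activity, so the null cells contribute no background and the measured activity can be assigned to the plasmid-encoded enzyme. The appropriate reference for the truncated form is the full-length construct, which shares its host, vector and tag.

Could the hexahistidine-V5 tag be responsible for some of the loss? A tag can disturb folding or function, but if it did so appreciably here, the tagged full-length enzyme would be expected to restore activity poorly. Instead, it restores the wild-type level. Plasmid overexpression could conceal a modest penalty, but a penalty shared by both constructs cancels when one is divided by the other. To distort the comparison, the tag would have to harm the truncated protein selectively, and nothing here suggests that it does. The difference can therefore be attributed to the deletion.

Next, activity per milligram of extract protein depends both on how much enzyme is present and on how well it works. The Western blot shows equal amounts of the two forms, so no correction for abundance is needed, and the lower value reflects less activity for the same amount of LmDAT.

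The fraction of activity retained, after subtracting the empty-vector value, is (20 − 0)/(100 − 0) = 0.20. The fraction lost is 1 − 0.20 = 0.80, and the variation among the triplicate extracts supplies the uncertainty to quote alongside it.

**The deletion should be reported as causing an 80% loss of acyltransferase activity, a fivefold reduction relative to full-length LmDAT expressed at the same level.**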